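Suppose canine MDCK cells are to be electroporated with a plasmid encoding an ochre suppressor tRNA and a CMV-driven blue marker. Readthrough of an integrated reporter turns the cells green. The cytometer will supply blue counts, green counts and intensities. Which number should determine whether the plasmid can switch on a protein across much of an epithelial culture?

Total green signal equals live cells × responding fraction × mean responder brightness. Neither blue counts nor brightness determines that fraction. In lipofected A549 cells, adding a CMV marker to the tRNA plasmid slashes it, while marker counts and responder brightness appear normal at 20 hours.

That loss isn't established for electroporated MDCK cells, so measure green cells over all live cells with and without the marker cassette, equalizing plasmid copies and, with promoterless filler, total DNA. Should the marked version trail, first try a separate marker plasmid, and let the remeasured fraction decide whether you use it.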